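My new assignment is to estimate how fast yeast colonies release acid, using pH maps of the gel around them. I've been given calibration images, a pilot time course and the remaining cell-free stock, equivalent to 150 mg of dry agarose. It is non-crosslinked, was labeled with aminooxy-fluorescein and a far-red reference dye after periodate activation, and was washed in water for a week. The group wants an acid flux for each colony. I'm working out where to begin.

Most people would convert the channel ratio to pH and fit the gradients. That assumes both dyes stay put, yet after a week in water, half or more of the signal could be mobile. Free dyes can redistribute differently or affect the yeast, corrupting my fluxes. Clean washings wouldn't exclude this.

I'll therefore purify the stock in the dark. After rinsing with water, acetone and DMSO, I'll dissolve it completely in 20 mL DMSO for about 90 minutes and add acetone until precipitation ends. I'll filter, rinse with acetone and soak overnight in 200 mL acetone. It is unclear which solvent step matters more, so both stay. Water and acetone rinses and two days of drying follow.

Next I'll bleach several 10 µm spots in a recast 1.5% gel, tracking them for 500 seconds and one for 1–2 hours. Intensity regained divided by intensity bleached away should plateau at zero, with a reserved water-washed piece as my positive control. Any recovery means purifying again.

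Gels containing yeast can't take this treatment, so I'll rerun the calibration and pilot before fitting fluxes.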